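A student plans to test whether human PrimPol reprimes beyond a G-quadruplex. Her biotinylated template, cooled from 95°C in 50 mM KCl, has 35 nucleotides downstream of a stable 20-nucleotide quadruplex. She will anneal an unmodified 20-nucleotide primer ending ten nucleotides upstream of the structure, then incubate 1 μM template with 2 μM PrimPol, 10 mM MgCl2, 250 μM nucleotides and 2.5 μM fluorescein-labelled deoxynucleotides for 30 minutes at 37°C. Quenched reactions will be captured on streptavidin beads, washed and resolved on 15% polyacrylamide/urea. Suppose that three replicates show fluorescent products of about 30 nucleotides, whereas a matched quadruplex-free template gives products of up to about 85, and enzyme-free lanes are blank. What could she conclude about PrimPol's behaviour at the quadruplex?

The gel detects any strand that has incorporated fluorescein-labelled nucleotides, regardless of how that strand began. PrimPol is a DNA polymerase as well as a primase, and the unmodified primer offers it a free 3′ hydroxyl. The question is therefore whether extension of that primer could mimic a newly initiated strand.

The lengths show that it could. A 20-nucleotide primer extended by ten nucleotides before stalling at the quadruplex becomes a fluorescent product of about 30 nucleotides. A new strand started a few bases beyond the quadruplex and run to the end of the 35-nucleotide downstream region would also be about 30 nucleotides long. Both would stay annealed to the captured template and migrate together after denaturation. Although only about 1% of the nucleotide pool is labelled, ten additions could label up to roughly a tenth of the extended primers, which should be detectable with 1 μM template.

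If no repriming occurred at all, the expected result would still be a 30-nucleotide band with the quadruplex, products of up to 85 nucleotides (20 + 10 + 20 + 35) without it, and blank enzyme-free lanes. That is exactly the pattern described.

She could conclude that the quadruplex impedes synthesis by PrimPol, but not that PrimPol reprimes beyond it. Stalled primer extension is the simplest explanation, although reprimed strands could be hidden in the same band. She should repeat the experiment with a 3′-dideoxy-terminated primer, so that labelled products must arise from new initiation, and include a primer-free reaction. Lengthening the downstream region would then help locate the products, since a reprimed run-off strand should grow accordingly, whereas a stalled primer would remain at 30 nucleotides.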